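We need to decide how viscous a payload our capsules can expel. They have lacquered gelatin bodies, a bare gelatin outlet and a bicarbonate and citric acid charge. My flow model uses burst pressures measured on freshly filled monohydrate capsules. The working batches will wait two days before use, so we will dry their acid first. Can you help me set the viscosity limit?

Settle the driving pressure first, because dried acid might supply only about 40% of what your model assumes. Removing its water slows gas production, and the immersed outlet probably softens and yields before much pressure accumulates.

Retain the monohydrate, and assemble and heat-seal in foil at 15–19% relative humidity. Hold batches at room temperature, omitting desiccant. If drying is unavoidable, add enteric covering over body and outlet, and pressurize for 30 minutes in simulated gastric fluid before intestinal fluid. These expectations are provisional, so calculate viscosity from pressures measured on at least five stored capsules.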